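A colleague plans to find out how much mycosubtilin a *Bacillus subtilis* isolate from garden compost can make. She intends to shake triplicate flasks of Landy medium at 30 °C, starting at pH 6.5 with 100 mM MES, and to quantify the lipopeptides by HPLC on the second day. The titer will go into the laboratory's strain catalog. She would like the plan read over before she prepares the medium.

The change that matters most is to stop relying on MES alone. Its pKa suits pH 6.5, but a pKa says nothing about how a reagent affects biosynthesis. Under these flask conditions, strain ATCC 6633 makes only about a sixth as much mycosubtilin in MES as in an equal concentration of MOPS. Different pH drift may explain some of that, but the MES reagent also inhibits production when pH is held steady. Whether the compost isolate responds this way is an open question. If it does, a good producer could be cataloged as a poor one.

I would revise the plan as follows.

1. Prepare Landy medium in three versions: with 100 mM MOPS (20.9 g/L of the free acid), with 100 mM MES, and without buffer. Adjust each to pH 6.5.
2. Inoculate replicate flasks of each from one preculture, and keep fill volume, shaking and temperature the same.
3. Sample for at least 72 hours, since a single reading on the second day could miss the peak.
4. At each sampling, record pH and biomass, and quantify mycosubtilin and surfactin separately. Do not take scarce surfactin as proof of inhibition, because ATCC 6633 also makes little of it without any buffer.
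5. For each medium, find the peak mycosubtilin titer and calculate product per biomass by dividing titer by the biomass concentration in the same sample.

A shortfall in the MES flasks would show a penalty for this isolate with this bottle of reagent. It would not separate inhibition from pH effects, which takes pH-controlled cultures with and without MES. The catalog does not need that extra work.

She should keep MES only if it equals or exceeds both alternatives on both measures. Otherwise, she should adopt the better alternative and enter that titer in the catalog, with the medium stated beside it.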